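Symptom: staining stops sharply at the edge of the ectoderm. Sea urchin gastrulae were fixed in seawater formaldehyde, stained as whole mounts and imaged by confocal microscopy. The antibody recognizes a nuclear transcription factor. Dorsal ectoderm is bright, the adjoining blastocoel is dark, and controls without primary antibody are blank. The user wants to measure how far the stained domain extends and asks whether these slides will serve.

Such images form when antibody binds whatever survives fixation. That misleads for Ephrin, which sits mostly on thin basal projections called cytonemes. Ordinary formaldehyde or methanol loses them while the ectoderm still stains, so mapping Ephrin calls for 20 minutes in formaldehyde buffered with PEM (PIPES, EGTA and magnesium).

This antigen, however, is nuclear, and seawater formaldehyde preserves nuclei well. Losing projections removes none of its signal, and a dark blastocoel is expected. Keep the slides and the fixative, and measure the domain by counting positive nuclei along the ectoderm.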